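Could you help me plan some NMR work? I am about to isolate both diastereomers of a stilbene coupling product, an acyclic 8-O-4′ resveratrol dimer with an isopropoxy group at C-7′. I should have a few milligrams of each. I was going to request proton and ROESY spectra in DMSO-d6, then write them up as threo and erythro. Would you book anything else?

Book carbon spectra, because those will make the assignment. In DMSO-d6, both of your compounds will show J(7′,8′) of about 6–7 Hz. With isopropyl ethers, erythro actually runs slightly higher, so picking the bigger coupling as threo would steer you wrong. The ROESY spectra may well look alike too.

Run the two samples back to back in DMSO-d6, with matching conditions and referencing, and compare them directly with each other. Add HSQC and HMBC to pin down the signals. Your C-7′ will sit upfield of C-8′, so don't borrow the order from a methyl ether. Look for about 1 ppm between the isomers at C-8′ and half that at C-7′. The one further downfield at both is threo, going by the literature.

Afterwards, measure both H-8′ doublets in acetone-d6. The corresponding alcohols show about 1 Hz more for threo there, and it's a cheap first try, though I wouldn't bet on your ethers following suit. If it supports the carbons, write them up. If it's a draw or points the other way, call the labels tentative and go after crystals or an authentic sample.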